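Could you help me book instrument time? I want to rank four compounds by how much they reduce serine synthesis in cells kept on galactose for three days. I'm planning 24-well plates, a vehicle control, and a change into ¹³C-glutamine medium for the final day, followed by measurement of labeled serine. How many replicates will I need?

That depends on how much label reaches the start of the pathway. When an ingredient of the medium contributes very little to a precursor, every downstream comparison is squeezed toward background, and replication is an expensive way to compensate.

Glutamine is such an ingredient for 3-phosphoglycerate. Your ranking could largely reflect noise, and you might discard an effective compound.

Change the tracer before booking. Cells grown on galactose can be read with glucose, since a brief exposure labels the precursor strongly and can leave an established block visible. At 72 hours, spike [U-¹³C₆]glucose into the existing medium, compounds still present, and quench at 10 and 30 minutes. Five conditions, two times and at least three replicates make a minimum of 30 samples, plus a dose pilot. Verify that 3-phosphoglycerate labeling is similar across treatments, then rank by the phosphoserine and serine M+3 fractions.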